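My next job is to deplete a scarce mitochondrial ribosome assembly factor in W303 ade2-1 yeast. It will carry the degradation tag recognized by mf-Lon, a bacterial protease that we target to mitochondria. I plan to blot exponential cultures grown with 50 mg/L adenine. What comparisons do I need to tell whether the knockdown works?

In this strain, overexpressed tagged mitochondrial GFP visibly drops only when adenine runs low. If my factor follows suit, my planned blot would falsely suggest failure. Being scarce, though, it might already be depleted.

I'll split cultures with and without protease into 50 and 2 mg/L adenine at equal glucose, then compare mitochondrial levels after about four hours. Loss only in low adenine means I can time depletion by shifting. No loss means running the GFP reporter and verifying genotype, protease expression and tag. With loss in both, I have no off state and will rely on protease-free and protease-only controls.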